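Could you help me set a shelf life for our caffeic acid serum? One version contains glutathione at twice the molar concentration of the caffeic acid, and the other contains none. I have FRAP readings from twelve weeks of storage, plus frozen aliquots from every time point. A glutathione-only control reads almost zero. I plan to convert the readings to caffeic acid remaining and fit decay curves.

Thiols and phenols do not give additive FRAP signals. A nearly silent thiol at twofold excess can double a phenol's reading, or approach fivefold for some pairs, more than simple recycling predicts. Your curves could therefore partly track glutathione loss.

Before fitting, reassay the aliquots, adding about 2.5 moles of mercury(II) acetate per mole of remaining thiol ahead of the reagent. Confirm that a masked standard mixture matches caffeic acid alone within about 10%. Mercury is highly toxic and requires hazardous-waste disposal. If your specification concerns total capacity, use CUPRAC instead.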